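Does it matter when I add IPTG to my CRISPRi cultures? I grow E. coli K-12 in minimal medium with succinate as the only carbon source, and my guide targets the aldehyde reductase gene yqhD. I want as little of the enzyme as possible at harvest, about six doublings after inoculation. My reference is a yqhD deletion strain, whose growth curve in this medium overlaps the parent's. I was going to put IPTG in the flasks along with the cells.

Go ahead and add it with the cells.

Timing deserves more thought when the guide silences a gene that the cells need to use their only carbon source. In that case, inducing at inoculation can slow growth less than inducing in early exponential phase with about three doublings still to come. The suspected reason, which is unproven, is that weakly repressed cells get going first and take over the culture.

That would require weak repression to give a growth advantage. Your deletion strain grows like its parent on succinate, so even complete loss of YqhD costs nothing you can detect. Strongly and weakly repressed cells should multiply at the same pace.

What matters for you is clearing the enzyme that is already there. CRISPRi blocks transcription, and existing protein has to decay or be diluted by division. Six doublings would leave about one sixty-fourth of the starting amount per cell, plus whatever incomplete repression lets through. Waiting would only give up some of that dilution. Include an induced non-targeting control, and compare enzyme levels at harvest as usual.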